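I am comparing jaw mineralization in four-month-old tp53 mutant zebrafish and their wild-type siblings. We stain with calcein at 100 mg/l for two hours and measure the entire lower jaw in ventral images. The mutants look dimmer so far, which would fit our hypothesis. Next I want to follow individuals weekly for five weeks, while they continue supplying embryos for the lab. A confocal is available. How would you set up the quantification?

Your mutants could look dimmer with perfectly normal bone. Loss of p53 reduces breeding tubercles, the epidermal spikes arranged in a disc and a row on each side of the jaw, and their dead keratinized caps stain with calcein. Embryo collection adds another problem. Caps are often shed after spawning, which removes their signal within a day and leaves the site unstainable for 7–14 days. Neither background nor baseline correction fixes this, so you need to separate skin from bone.

1. Anesthetize each fish and mount it belly up. Document the tubercles weekly in males and females, with reflected light, fluorescence and an additional side view.
2. Before and after staining, acquire a confocal stack extending from the outer skin into the dentary. Use identical settings for both genotypes, roughly one Airy unit, and reflection to find the surface.
3. Spend most of your effort on the orthogonal views. Tubercles appear as shallow hollow cones with bone beneath them. Mask the epidermis stack by stack, and only then project. A fixed depth or brightness cutoff is unreliable.
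4. Place a landmark-defined region on the dentary, away from where wild types carry tubercles, since these may block some light.
5. Should you fall back on widefield, omit all positions that bear tubercles in any week, even unlabeled ones, plus the surrounding glow. Use matching bone regions in both genotypes and take background outside the omitted area.
6. Work out F = (mean bone − mean background) / mean fluorescent reference. Report poststain F minus prestain F.
7. Keep mating records and a separate tubercle readout. Suspect leakage if bone mirrors that readout, falls suddenly on one side, or recovers over a week or two.

How much of your difference comes from skin is unknown, and this correction still needs validation. Analyze pilot fish with and without masks, locate the dye in terminal cryosections, and obtain micro-CT before claiming a bone phenotype.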